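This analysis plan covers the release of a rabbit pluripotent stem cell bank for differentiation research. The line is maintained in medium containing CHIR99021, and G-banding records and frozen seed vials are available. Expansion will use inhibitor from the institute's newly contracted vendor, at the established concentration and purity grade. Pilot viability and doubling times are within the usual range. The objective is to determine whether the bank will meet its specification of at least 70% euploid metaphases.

A euploid fraction describes cells under the conditions in which they were grown, including reagent source. In rat ES cells, a different CHIR99021 product can raise aneuploidy twofold or more in about three passages without visibly affecting growth. Support for this is limited, and its relevance to rabbit cells is unknown. We will therefore measure the effect before relying on seed records or beginning expansion.

Each of two seed vials will be divided between media differing only in inhibitor vendor. Remaining vials will stay frozen. After at least three passages, a blinded scorer will examine 55 G-banded metaphases per culture and record gains and losses by chromosome.

For each thaw, we will report D = p_old − p_new, with 95% limits of D ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where p denotes the euploid fraction and n the metaphase count.

Approval requires p_new of at least 0.70 and an upper limit below our chosen tolerance of 0.20. Inconclusive results will prompt further scoring. Failure will mean expanding unexposed cells with the previous product. The finished bank will be karyotyped, with vendor and lot recorded.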